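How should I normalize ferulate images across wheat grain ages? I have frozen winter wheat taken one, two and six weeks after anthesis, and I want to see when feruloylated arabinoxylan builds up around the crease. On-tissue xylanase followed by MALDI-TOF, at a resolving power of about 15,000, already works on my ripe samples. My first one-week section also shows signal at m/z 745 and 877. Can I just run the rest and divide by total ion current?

Most people would keep the ripe-grain digest and normalize those two channels, but in one-week wheat much of their intensity can belong to other molecules. No scaling fixes that.

Immature arabinoxylan is rich in acetyl esters. For sodiated fragments, use m/z = 41.000 + 132.042P + 42.011A + 176.047F, where P, A and F count pentoses, acetyls and feruloyls. You will find acetylated fragments at 743 and 875. Each spills about a tenth of its intensity into an M+2 peak just 0.01 Da from your much scarcer analyte. You would need a resolving power of roughly 70,000 to separate them.

The remedy is to put acetylxylan esterase in with your GH11 xylanase. Do not saponify, or you will lose the ferulate as well.

1. Obtain an esterase, for example from family CE6, and make sure it does not cleave a feruloylated standard.
2. Exchange the enzymes into water. Leave out lichenase unless you are also imaging β-glucan.
3. Try about 5 U/mL xylanase, finely sprayed at 0.3 µL/mm², followed by three hours in a water-saturated chamber at 40 °C.
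4. Titrate the esterase upward on one-week sections until the series of peaks 42 Da apart collapses.
5. Ideally, carry that recipe through all ages, because deacetylation changes the pool of unmodified fragments. Keep an adjacent xylanase-only section at each age to see where the acetyls were.
6. Deposit equal xyloglucan heptasaccharide on everything as an internal standard, since tissue response varies severalfold with age. Use DHB and dimethylaniline in equal molar amounts for the matrix.
7. Inspect the spectra before the pictures. You want 745 and 877 to persist after 743 and 875 have gone. If removal is incomplete, deduct the expected M+2 signal and distrust small leftovers.

Finally, report feruloylated signal over nonferuloylated signal around the crease. The two ionize differently, so this tracks relative change and does not give absolute ferulate content.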